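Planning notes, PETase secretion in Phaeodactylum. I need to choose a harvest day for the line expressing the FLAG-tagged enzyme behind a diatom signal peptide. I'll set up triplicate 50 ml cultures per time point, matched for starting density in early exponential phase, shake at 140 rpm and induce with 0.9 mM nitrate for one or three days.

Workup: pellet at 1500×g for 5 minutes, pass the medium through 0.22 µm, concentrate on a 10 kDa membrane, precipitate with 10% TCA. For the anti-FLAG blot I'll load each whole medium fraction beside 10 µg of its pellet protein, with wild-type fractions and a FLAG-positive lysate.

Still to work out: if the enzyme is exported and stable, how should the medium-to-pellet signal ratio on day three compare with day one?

The ratio should be higher on day three, roughly threefold or more. Stable enzyme accumulates in the medium as the culture grows, and I load that whole fraction, whereas a fixed 10 µg of pellet protein samples a fairly steady pool in transit.

Could lysis mimic this? It would take substantial breakage to rival days of continuous export. Young Phaeodactylum cultures tolerate 140 rpm and 1500×g well, the cells are pelleted before filtering, and both harvests get the same handling, so it shouldn't change the comparison.

I'll harvest on day three and keep exposures unsaturated. The rise will reflect more time and more cells, without implying faster secretion per cell.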